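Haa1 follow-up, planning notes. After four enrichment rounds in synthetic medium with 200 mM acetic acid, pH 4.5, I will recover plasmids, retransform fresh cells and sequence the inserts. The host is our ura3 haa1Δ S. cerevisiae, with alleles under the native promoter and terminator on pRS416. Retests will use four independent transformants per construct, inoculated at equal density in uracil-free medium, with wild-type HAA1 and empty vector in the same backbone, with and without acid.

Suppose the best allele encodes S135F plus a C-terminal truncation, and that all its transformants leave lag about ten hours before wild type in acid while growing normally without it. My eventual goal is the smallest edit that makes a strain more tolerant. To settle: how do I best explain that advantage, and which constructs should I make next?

Retransformation leaves behind any chromosomal mutations selected during enrichment, so an advantage shared by four fresh transformants travels with the plasmid. The question is whether the supporting materials could create it.

The marker and medium could matter because weak acids impair nutrient uptake, which can penalise auxotrophs. Here, however, every strain carries URA3 on the same backbone and has no external uracil to import, so this cannot plausibly produce a ten-hour difference.

The vector also affects dosage. Centromeric pRS416 is present at roughly one to a few copies, and extra HAA1 can improve tolerance. But wild type has the same backbone, promoter and terminator, and a consistent copy-number difference across independent transformants is unlikely. The gain may change in size at one chromosomal copy, but the comparison is fair.

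The remaining uncertainty is that two changes were selected together. S135F could alter Haa1 activation or stability, while truncation could remove inhibitory sequence or sacrifice some activating function. Either could be a passenger, and the more dramatic-looking change need not be the cause.

The best explanation is a real gain of Haa1 function under acid stress, not yet attributable to either mutation. Make full-length S135F alone and the truncation alone in the same backbone, and compare them with the double mutant, wild type and empty vector, with and without acid. If one recovers the ten hours, it is the minimal edit, whereas partial or absent gains from both would indicate that the pair is needed. Then confirm the winner at the native locus in a prototrophic strain.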